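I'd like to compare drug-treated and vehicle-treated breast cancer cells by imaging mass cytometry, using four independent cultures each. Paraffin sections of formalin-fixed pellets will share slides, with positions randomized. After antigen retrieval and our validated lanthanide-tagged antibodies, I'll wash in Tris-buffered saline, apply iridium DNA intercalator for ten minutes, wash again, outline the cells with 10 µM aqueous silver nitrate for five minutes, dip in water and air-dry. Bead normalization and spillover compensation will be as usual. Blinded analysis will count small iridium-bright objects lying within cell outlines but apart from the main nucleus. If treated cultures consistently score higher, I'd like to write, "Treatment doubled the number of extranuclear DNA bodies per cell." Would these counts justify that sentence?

I need each counted spot to be DNA, separate from the nucleus, and representative of a whole cell. Shared slides, randomized positions and blinding deal with batch and scorer bias. Compensation should handle lanthanide oxides reaching the iridium channels, provided those channels are included.

The iridium first binds nucleic acid, then goes through a wash and into silver nitrate. If that wash is also Tris-buffered saline, chloride comes with it. Silver at 10 µM needs only about 20 µM chloride to precipitate, and even 1% carryover supplies over 1 mM. So I expect some silver chloride, which a water dip will not reliably remove. Silver's mass is far from iridium's, but deposits might collect residual or displaced intercalator. I don't know that they do, and the instrument would record them as iridium spots regardless.

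Would both groups suffer equally? An even background would shrink a real ratio, but drug-enlarged cells would enclose more specks, and altered cell contents might seed more. That could repeat in all four cultures.

Even spots that are DNA have passed through the microtome. A lobe of an irregular nucleus can look detached when its connection lies in the next section. Larger bodies are also more likely to be cut, and a slice samples a smaller fraction of a larger cell. Treatment could change any of these without changing the number of bodies per cell, and blinding cannot correct that.

These counts alone would therefore support only "more extranuclear iridium-positive objects per cell profile." I would rinse thoroughly in water before the silver, and count bodies in confocal stacks of intact, DAPI-stained cells from the same cultures, without silver. I would write "doubled" only if that whole-cell count gives a ratio near two.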